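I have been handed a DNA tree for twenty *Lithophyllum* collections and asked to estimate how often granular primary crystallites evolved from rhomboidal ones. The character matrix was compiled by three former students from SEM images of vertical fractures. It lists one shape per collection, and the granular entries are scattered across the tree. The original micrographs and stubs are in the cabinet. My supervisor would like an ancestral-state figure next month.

Primary crystallites can look different within a single *Lithophyllum* thallus, with regular rhomboids in the hypothallus and irregular grains in the perithallus and usually the epithallus. If I map the matrix as it stands, I may count changes in imaging position as evolutionary events.

So my first job is to trace every score to its tissue. Wherever that is unknown or is not hypothallus, I will reimage the stub at the basal layer, or at a secondary hypothallus above a buried conceptacle. I need face-on views of the outermost wall between filaments, consistent across several cells, with secondary rods and lumen lining excluded.

For collections lacking hypothallus, I can try epithallial and meristem side walls, keeping those scores in a separate column. Irregular grains alone will become missing data. Then I will reconstruct ancestral states from the hypothallial column and see whether any transitions remain.

I should not assume the tissue effect is universal, since it rests on little material and other labs' findings are uneven. Photographing both hypothallus and perithallus on my first few stubs will test it here.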